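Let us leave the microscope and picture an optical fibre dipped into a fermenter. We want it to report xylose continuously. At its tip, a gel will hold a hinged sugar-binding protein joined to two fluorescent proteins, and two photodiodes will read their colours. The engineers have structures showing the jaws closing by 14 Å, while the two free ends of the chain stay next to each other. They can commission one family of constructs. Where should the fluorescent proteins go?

Many of you will pick the jaws, because they move. But remember what you are inserting. Each fluorescent protein is a barrel of about 27 kilodaltons, and a pair can stop the jaws working even where little dyes would fit. Changing to a fibre does nothing to remove that risk.

Now, why might stationary ends work? FRET depends on angle as well as distance. The sixth power of the Förster radius is proportional to κ², which runs from zero to four, so a twist can change the signal. That is the probable explanation, although it is unproven.

So order the intact binder with a donor on one end and an acceptor on the other. Combine all your native and circularly permuted versions. Take full spectra with and without xylose, and keep pairs in which one peak reliably rises as the other falls. Then tune the linkers, check selectivity and calibrate in the actual gel.

Few scaffolds have been compared this way, so let your screen decide. If it fails, move to exposed loops away from the pocket.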